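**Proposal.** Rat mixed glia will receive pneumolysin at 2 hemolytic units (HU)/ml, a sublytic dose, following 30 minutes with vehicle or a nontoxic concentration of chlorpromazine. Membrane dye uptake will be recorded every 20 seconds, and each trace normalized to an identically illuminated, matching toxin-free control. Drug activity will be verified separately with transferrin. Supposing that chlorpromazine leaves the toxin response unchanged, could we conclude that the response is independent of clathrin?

**Review.** Frequent imaging invites an objection about bleaching, which the identically illuminated controls answer.

The weaker point is that "sublytic" and "nontoxic" each describe an agent acting alone. One treatment can reduce a cell's tolerance of another, so that groups meant to differ only in one pathway also differ in health. If injury feeds the readout, a loss and a gain can cancel.

In this design, chlorpromazine could remove some endocytic signal while aggravated toxin damage replaces it, perhaps through dye leakage or uptake linked to repair. Neither explanation is established, and the transferrin control would detect neither. The error would favour exactly the independence you hope to infer. As written, you could report only that the drug did not reduce uptake at the tested dose.

This particular pair can harm glia together. Chlorpromazine inhibits the response at around 1 HU/ml, but with more toxin it raises cytotoxicity and inhibition disappears. That figure rests on little evidence, so titrate in your own cultures, for example at 0.25, 0.5, 1 and 2 HU/ml. Include vehicle, drug, toxin and combined groups, and measure the propidium iodide-positive fraction during recording. Use doses that stimulate uptake with permeabilization under about 5% and no increase from the drug. Claim independence only if several validated, unrelated perturbations, such as dynasore and potassium depletion, also fail across doses under those same damage controls.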